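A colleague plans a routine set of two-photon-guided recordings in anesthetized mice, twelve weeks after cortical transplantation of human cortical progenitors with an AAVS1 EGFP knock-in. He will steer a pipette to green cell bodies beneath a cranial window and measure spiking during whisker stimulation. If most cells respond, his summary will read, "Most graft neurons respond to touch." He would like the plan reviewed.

Aiming at green cells is standard, but it samples only part of this graft. Some human neurons in such transplants are EGFP-dim or negative, a finding based on uncounted stained sections, and two-photon targeting skips them too.

He should identify graft neurons in fixed tissue by co-staining for human STEM121 and neuronal MAP2, reserving green for EGFP. Recorded cells should be filled with Alexa Fluor 594 and confirmed with STEM121. Because neither step adds dark neurons to the recordings, his summary should read, "Most recorded EGFP-positive neurons respond to touch."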